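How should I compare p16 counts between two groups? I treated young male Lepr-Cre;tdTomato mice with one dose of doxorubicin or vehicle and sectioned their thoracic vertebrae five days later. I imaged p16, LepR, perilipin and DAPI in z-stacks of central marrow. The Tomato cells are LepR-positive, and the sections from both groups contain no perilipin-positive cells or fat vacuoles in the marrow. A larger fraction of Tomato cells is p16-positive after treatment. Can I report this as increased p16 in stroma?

Yes, and the ordinary comparison will do.

Pooled reporter counts become misleading when marrow has gained fat, as it does after repeated injury. Adipocytes descended from Lepr-expressing cells keep the Tomato label and can carry most of the p16 signal, so they then have to be scored apart from stroma. Your marrow sections contain no adipocytes in either group, and the cells you counted still stain for LepR. The Tomato count is therefore a stromal count.

For each mouse, divide the number of p16-positive Tomato cells by the total number of Tomato cells. Score blind, and apply the same threshold throughout, set against a suitable negative control for the antibody. Then compare the groups using one value per animal, for example with Welch's t-test if the values are reasonably distributed. Plot the individual mice and give the difference with its confidence interval.

If the difference holds, report a higher proportion of p16-positive LepR-positive stromal cells. Calling them senescent would, as always, take further markers and evidence of growth arrest.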